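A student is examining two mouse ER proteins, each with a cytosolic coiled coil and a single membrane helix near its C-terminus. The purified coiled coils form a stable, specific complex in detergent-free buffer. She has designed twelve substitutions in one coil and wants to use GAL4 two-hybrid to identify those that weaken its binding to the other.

Most people would first clone just the coiled coils. Is that suitable here?

Yes. She should fuse them to the GAL4 domains and compare mutants with wild type, checking expression and empty-vector controls.

When would leaving out the membrane helices mislead her?

It can produce false negatives when the anchor region supplies the binding surface or positions the partners. If that is possible, full-length fusions should be the primary test.

Which fact settles this case?

The purified coils already bind without anchors, so her fragments contain the interaction she wants to measure.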